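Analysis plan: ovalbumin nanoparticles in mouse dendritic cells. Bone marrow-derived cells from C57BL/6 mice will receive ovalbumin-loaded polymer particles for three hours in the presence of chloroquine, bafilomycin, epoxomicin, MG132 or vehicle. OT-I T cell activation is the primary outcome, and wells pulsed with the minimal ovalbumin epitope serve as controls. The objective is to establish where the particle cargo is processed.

T cell activation reflects both peptide supply and MHC-I availability, and a saturating peptide control can conceal a drop in the latter. Chloroquine can lower surface HLA-A2 on human dendritic cells. That evidence is thin and may not extend to mice, so we will measure H-2Kb directly.

**Primary check.** For each mouse, drug and activation state, we will stain under assay conditions and divide background-subtracted H-2Kb fluorescence by its vehicle counterpart. We will also test each drug against epitope diluted to match the particle response.

**Decision rule.** Where H-2Kb falls or staining is missing, we will report drug sensitivity without attributing it to processing, even if every mouse agrees. Only treatments preserving H-2Kb and viability will inform the route.

**Stratification.** Routes will be assigned separately for particles alone and particles given together with 100 ng/ml LPS, since TLR4 stimulation may introduce proteasome dependence. Inhibition by both epoxomicin and MG132 will count as support for cytosolic processing in that stratum, pending a cytosolic export assay.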